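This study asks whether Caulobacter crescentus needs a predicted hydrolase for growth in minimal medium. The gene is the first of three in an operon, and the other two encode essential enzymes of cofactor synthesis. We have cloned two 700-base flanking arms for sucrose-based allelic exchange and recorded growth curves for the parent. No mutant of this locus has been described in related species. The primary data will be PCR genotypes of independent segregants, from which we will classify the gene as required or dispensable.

**Alleles.** An in-frame deletion alone cannot establish essentiality, because it may remove an internal promoter or destabilize the downstream message. Lacking precedent, we will build both that allele and a resistance cassette replacement from the same arms. The cassette will face downstream, carry its own promoter, lack a terminator and remain in the chromosome. Both alleles will spare the next gene's translation signals.

**Scoring.** Cassette strains will be counterselected with their antibiotic present. Only isolates lacking the vector and all intact target copies will count. For segregants obtained without antibiotic, a harmless allele should ideally appear in about half. Zero among n will be reported as a 95% upper bound near 3/n.

**Decisions.** Either verified mutant establishes dispensability if it grows in minimal medium. We will prefer the unmarked strain if its downstream transcripts match wild type. If neither appears, we will express the downstream genes elsewhere and repeat before inferring essentiality.

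**Uncertainty.** Support for the cassette design comes from one Pseudomonas locus, so we will measure downstream RNA and test phenotypes by single-gene complementation.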